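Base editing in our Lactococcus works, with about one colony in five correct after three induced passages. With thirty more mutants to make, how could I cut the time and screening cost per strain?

I'd make the mutants in parallel and sequence each induced population before picking colonies. Efficiency varies a lot between guides, so one Sanger trace, analysed with EditR against the parent, tells you which cultures are ready. Check after the first passage, keep passaging while you wait, and plate those at roughly 20% or better. Freeze some of each passage so you can return to it.

Design two guides per gene where possible and clone them together in a plate by Golden Gate. Put the target base in the best part of the window, counting from the PAM-distal end: about positions 2 to 4 for Target-AID, or 5 to 7 for APOBEC1 and common adenine editors. With APOBEC1, favour a C preceded by T and avoid one preceded by G. If editing is barely detectable after two passages, switch guides.

At one in five, eight colonies give an 83% chance of a hit and twelve give 93%. Pick twelve, but sequence colony PCRs four at a time, which averages about six reads per strain. If the edit changes a restriction site, digest first and sequence only positives. Allele-specific PCR also works, but optimising thirty assays rarely pays. With cheap amplicon sequencing, you could instead make twelve pools, each containing one colony's PCR from every distinct locus, and screen all 360 colonies in twelve samples.

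Meanwhile, use your working guide to compare three inducer levels and plating directly on inducer, which might replace a passage or two. If you use nisin, try 1, 5 and 10 ng/ml. Should all guides stay weak with a cytosine editor, add a uracil glycosylase inhibitor if it lacks one. Extra passages are my last resort because off-target mutations accumulate.

Colonies can be mixed, so combine purification with plasmid curing: grow positives without antibiotic or inducer, streak out, patch to check plasmid loss, and confirm the edit in the isolate you freeze.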